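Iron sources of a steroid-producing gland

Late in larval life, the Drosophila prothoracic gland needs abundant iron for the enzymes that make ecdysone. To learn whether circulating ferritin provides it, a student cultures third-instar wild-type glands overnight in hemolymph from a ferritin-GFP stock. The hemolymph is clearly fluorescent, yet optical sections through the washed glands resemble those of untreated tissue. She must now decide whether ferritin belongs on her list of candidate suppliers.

Such images can arise even while ferritin is feeding the gland. One cage stores up to 4,500 iron atoms and probably bears only a few GFP molecules. Dividing tags by iron atoms gives around 1:1,000, against 1:1 for tagged transferrin, so ample iron could arrive with almost no light. The tag might also block receptor binding. Neither explanation has been established.

The student should ask whether the hemolymph cures an iron shortage. Her most important choice is the recipient, because wild-type glands have no shortage to cure. Gland-specific AGBE knockdown leaves vesicle traffic intact while starving the cells of usable iron, so heme precursors accumulate and glow red under ultraviolet light.

She should culture these brain-ring gland complexes in Schneider's medium with untagged hemolymph for 24–48 hours, then measure red fluorescence and Alas transcript. Both should fall relative to medium alone if iron arrives. Ferritin becomes the likely supplier when iron-fed donors rescue, chelator-fed donors do not, transferrin-1 knockdown donors still do, and ferric ammonium citrate cannot substitute. Other carriers nevertheless remain possible.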